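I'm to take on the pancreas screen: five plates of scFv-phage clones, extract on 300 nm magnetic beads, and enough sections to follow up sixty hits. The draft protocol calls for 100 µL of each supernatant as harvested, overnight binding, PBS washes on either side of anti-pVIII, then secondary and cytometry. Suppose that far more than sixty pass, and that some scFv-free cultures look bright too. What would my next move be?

Equal volumes won't give me equal doses. And whenever a label marks everything that lingers, a big enough dose of something irrelevant looks like a hit. For me, that means vigorous phage producers would crowd the shortlist and use up my sections.

My instinct would be to wash more, but PBS at both stages can still leave high background at 10^10/mL. Keeping the free phage in during staining can give a lower, flatter baseline. I think of them as stealing antibody, yet that is probably why it helps, and binders still get enough to show.

So I'd add anti-pVIII at 1 µg/mL straight to the overnight mixture, shake for an hour, then spin and wash once. I'd first try both orders on control phage from 10^8 to 10^10/mL, with a known binder to watch for dimming, and rerun the plates using whichever background moves least.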